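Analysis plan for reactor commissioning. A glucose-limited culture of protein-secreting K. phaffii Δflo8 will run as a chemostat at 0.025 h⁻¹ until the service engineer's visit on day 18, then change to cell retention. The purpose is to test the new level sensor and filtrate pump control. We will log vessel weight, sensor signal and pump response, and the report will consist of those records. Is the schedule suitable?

Keep the day-18 changeover and assess the hardware as usual. Waiting 18 days rather than 12 nearly doubles this strain's maintenance in the retentostat and reduces its viability and biomass yield, which matters whenever the cells are being studied. Here no physiological result will be used. We will compare the level signal with vessel weight, check that the filtrate pump holds the working volume, and judge both against the equipment specifications. The culture need only supply a working broth, so commissioning will proceed on the engineer's date.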